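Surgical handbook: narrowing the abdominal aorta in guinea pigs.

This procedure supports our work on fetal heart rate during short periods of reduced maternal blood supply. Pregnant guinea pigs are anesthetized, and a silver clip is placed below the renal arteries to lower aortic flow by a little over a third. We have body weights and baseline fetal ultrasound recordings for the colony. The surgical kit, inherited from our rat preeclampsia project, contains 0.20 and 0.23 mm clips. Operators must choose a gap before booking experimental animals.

1. Write down the vessel, quantity and time: here, distal aortic flow, down 35–40%, within five minutes. Figures for pressure, or for tissue flow days later, describe different things.
2. Set the inherited clips aside. Although associated with a 40% reduction, they almost shut a rat's aorta on placement. Expect 0.23 mm to remove about 85% of flow in that species.
3. Prepare a range of wider gaps. The rat starting point for this target is about 0.43 mm, but it comes from older work and is no guinea pig standard. Begin generously wide, since vessel size differs.
4. Fit a transit-time probe between the clip site and the iliac bifurcation in pilot animals. Record ten minutes unclipped and five clipped, holding anesthesia constant because its depth also affects flow.
5. Compute 100 × (1 − clipped flow / unclipped flow) for each animal, since baselines vary.
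6. Open the gap if the loss exceeds 40%, and close it if below 35%. Make small changes, because the response is nonlinear.
7. Repeat whenever animal size or clip design changes, as either alters the restriction.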